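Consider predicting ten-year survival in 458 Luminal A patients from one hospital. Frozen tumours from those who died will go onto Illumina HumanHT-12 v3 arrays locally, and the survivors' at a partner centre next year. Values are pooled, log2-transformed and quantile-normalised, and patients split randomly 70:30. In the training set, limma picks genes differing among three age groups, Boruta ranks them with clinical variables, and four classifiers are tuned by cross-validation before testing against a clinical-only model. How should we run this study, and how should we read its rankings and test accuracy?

A transcript's abundance begins as tumour biology, but passes through storage, extraction, labelling, hybridisation and scanning before becoming a number. Here, tumours from patients who died take one route, while survivors' tumours are shipped, stored longer and processed elsewhere. Degradation, reagent lots and scanner behaviour can each shift particular probes, and every such shift is perfectly aligned with outcome.

Log transformation rescales these differences, and quantile normalisation equalises overall distributions, but neither removes probe-specific effects. The random split then places the same site signature in both training and test sets. Even modest shifts across many probes can identify the site, and differences between centres and years are likely to exceed the subtle prognostic signal within Luminal A disease.

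Selecting genes by age offers little protection. Age is associated with death, and therefore with site, so limma may actually favour affected probes. Boruta will reward those that separate the sites, and cross-validation will tune the classifiers to exploit them. Clinical variables carry no array signature, so their comparison model is unfairly handicapped. Batch correction cannot rescue this: removing site also removes the outcome difference, while protecting outcome retains the artefact.

The allocation should be changed before any arrays are run. Ideally, all tumours should be extracted and assayed at one centre, with outcomes and ages randomised across extraction days, chips and chip positions. If two centres are necessary, each should receive a balanced mixture of deaths and survivors, plus shared reference RNA. Normalisation targets should come from training data, gene selection should be repeated within folds, and the final model should be tested in an independent cohort.

As planned, the study will probably produce very high, possibly near-perfect, test accuracy and appear to beat the clinical model. That accuracy could not be read as prognostic performance, nor the rankings as survival biology. If the arrays already exist, a mixture of both outcomes must be reassayed together.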